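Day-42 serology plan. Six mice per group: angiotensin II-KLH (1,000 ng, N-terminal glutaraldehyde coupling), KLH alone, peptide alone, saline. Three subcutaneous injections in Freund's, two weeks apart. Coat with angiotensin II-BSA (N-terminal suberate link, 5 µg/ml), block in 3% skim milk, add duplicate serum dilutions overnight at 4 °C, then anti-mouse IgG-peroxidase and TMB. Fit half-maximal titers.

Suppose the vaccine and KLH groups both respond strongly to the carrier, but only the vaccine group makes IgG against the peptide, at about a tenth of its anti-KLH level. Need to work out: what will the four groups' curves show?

The main thing to check is whether your plate shares anything with the immunogen besides the peptide. Glutaraldehyde creates epitopes of its own, and antibodies to them could bind BSA treated the same way. Your coating uses suberate amide links, which are chemically different, so little of that response should carry over. KLH and BSA are unrelated, and Freund's contains no albumin.

The milk deserves a thought because KLH is glycosylated and raises some anti-carbohydrate antibodies that might bind milk glycoproteins. To rival the peptide signal, though, roughly a tenth of the anti-KLH activity would have to cross-react. A slight background at the strongest serum concentrations is much more plausible, and your KLH group would reveal it.

You might also wonder whether the antibodies recognise only tethered angiotensin II. Both conjugates attach through the N-terminus and leave the C-terminal end exposed, as it is in the free hormone, so recognition of free peptide is likely. Competition with soluble angiotensin II would confirm that if you later want to claim it, but the outcome wouldn't alter these curves.

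Expect the vaccine group alone to give a strong sigmoidal curve, high at low dilutions and falling to background, with a measurable half-maximal titer. That titer reflects the anti-peptide response, so it should be roughly tenfold below what a comparable KLH-coated plate would give. The KLH group should be essentially flat despite its strong carrier response, as should the peptide-only and saline groups. Report those three as below the lowest dilution tested, since half-maximal fits to flat curves are meaningless.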